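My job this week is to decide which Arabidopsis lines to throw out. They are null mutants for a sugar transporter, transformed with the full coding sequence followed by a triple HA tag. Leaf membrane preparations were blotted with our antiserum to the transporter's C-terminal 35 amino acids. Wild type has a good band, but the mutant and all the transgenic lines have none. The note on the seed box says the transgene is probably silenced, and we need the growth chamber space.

Before I discard anything, what tells me that this antiserum can detect the tagged transporter? The wild-type lane only proves that it detects the untagged one.

The HA tag is attached directly to the stretch used for immunisation. With so short an immunogen, most of the useful antibodies might require the chain's free carboxyl end. The construct keeps all 35 amino acids but loses that end, and SDS cannot supply it. Well-expressed lines would then look silenced. I don't know how likely that is, but checking is cheap.

I will run wild type, mutant and transgenics on duplicate blots, using the antiserum on one and anti-HA on the other. An antibody to an internal region would normally be preferable, but this null background has no native transporter to overlook.

I am looking for a band a few kilodaltons above the native position, absent from both controls. If only anti-HA reveals it, I keep those lines and stop screening with the antiserum. If neither does, I will record expression as unconfirmed.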